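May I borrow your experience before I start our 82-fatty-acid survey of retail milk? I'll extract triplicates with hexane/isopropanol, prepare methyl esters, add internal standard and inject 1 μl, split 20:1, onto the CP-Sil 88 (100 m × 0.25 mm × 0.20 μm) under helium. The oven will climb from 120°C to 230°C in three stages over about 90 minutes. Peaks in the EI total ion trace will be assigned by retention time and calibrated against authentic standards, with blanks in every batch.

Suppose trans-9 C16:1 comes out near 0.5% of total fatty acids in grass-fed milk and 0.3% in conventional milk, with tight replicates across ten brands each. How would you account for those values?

Grass feeding raises ruminal production of vaccenic acid, some of which is shortened to trans-9 C16:1, so the direction is plausible. The amounts are less so. This isomer usually makes up roughly 0.1% or less of milk fatty acids, several times below these values.

Followed through the procedure, the molecule meets little that would inflate it. Extraction leaves double bonds alone, and ordinary methylation would have to isomerise something like a fifth of the cis-9 C16:1 to supply this much, which is unrealistic.

On the column, however, the polar cyanopropyl phase holds the unsaturated ester back beyond C16:0, into the region where branched C17 esters emerge. Iso-C17:0 commonly co-elutes with trans-9 C16:1 on CP-Sil 88, even at 100 m, depending on the oven programme. Both then enter the source together, and the total ion trace adds their signals. Iso-C17:0 makes up roughly 0.3 to 0.5% of milk fatty acids, enough to supply most of the peak. It comes from rumen bacteria and also rises with forage feeding. A pure standard would still match the retention time, blanks would be clean and replicates would be tight.

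The values most likely represent mainly iso-C17:0, with a smaller contribution from trans-9 C16:1. The dietary difference is probably real, but cannot yet be assigned to the trans isomer. Before the survey, both standards should be injected separately and together, and the milk peak examined for m/z 284 and 241 from iso-C17:0 methyl ester against 268 and 236 from C16:1. Quantification should then use those selective ions with their own calibration curves. An adjusted oven programme or silver-ion fractionation can confirm the result, and neighbouring trans-C16:1 isomers still need chromatographic separation because they share the same ions.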